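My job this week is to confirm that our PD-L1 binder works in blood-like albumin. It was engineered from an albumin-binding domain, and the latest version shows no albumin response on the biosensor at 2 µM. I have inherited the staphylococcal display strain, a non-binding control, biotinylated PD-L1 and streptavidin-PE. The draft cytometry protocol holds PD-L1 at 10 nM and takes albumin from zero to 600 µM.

Weak albumin binding could escape that biosensor test and still compete at 600 µM. I might miss it here too, because concentrated albumin can increase a binder's fluorescence enough to offset a loss. My non-binder would stay dark either way.

So I'll pair every tube with one displaying a different PD-L1-binding scaffold that ignores albumin. The increase isn't widely established, and this measures it locally. I'll compare background-subtracted signals per unit display, each scaled to zero albumin. If both rise equally, I'll write "binding retained". If ours trails, I'll suspect residual competition.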